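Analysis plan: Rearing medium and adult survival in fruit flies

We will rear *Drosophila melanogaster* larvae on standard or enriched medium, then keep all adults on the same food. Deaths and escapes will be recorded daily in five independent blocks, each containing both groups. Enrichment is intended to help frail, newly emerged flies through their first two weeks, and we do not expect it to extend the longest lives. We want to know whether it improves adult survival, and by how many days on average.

The primary test will be the generalized Wilcoxon, run in R as `survdiff(Surv(day, dead) ~ medium + strata(block), data = flies, rho = 1)`. It emphasizes early deaths, whereas logrank would let the many later deaths dilute an early benefit. Because this timing is only assumed for flies, we will check it in a separate pilot before finalizing the plan.

Logrank (`rho = 0`) will be reported alongside. Any limit on the benefit will come from the confidence interval for the Kaplan-Meier mean difference, never from a nonsignificant p-value.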